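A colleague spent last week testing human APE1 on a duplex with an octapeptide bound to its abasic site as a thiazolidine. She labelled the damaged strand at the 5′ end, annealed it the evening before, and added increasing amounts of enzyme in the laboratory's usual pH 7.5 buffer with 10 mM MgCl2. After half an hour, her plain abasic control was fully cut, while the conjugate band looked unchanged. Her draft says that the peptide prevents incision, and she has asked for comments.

Raising the enzyme in standard buffer is the customary test, but it cannot establish resistance. Even micromolar APE1 barely cuts this kind of adduct there, whereas nanomolar enzyme cuts it under nucleotide incision conditions. Magnesium is the main obstacle, and pH a lesser one. I recommend this repeat.

1. Anneal 60 fmol of labelled strand with 200 fmol of complement per 10 µl reaction, for ten minutes at 4°C, immediately before use. Duplex formation speeds reversion to abasic sites.

2. Compare 20 mM HEPES-NaOH pH 7.5, 10 mM MgCl2 with 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2. Both need 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Account for stock EDTA, which can remove all the magnesium from the second buffer.

3. Titrate 0.1 to about 600 nM APE1 at 30°C, sampling at 0, 5, 10, 20, 30 and 40 minutes. Expect a plateau around 10–20 nM in low magnesium. Past it, lengthen the incubation.

4. Resolve adduct, free abasic DNA and product by 20% urea-PAGE. Quantify the adduct as a fraction of lane signal, because free abasic DNA gives the same product. Plot ln(fraction remaining) against time, take k as the negative slope, and calculate the half-life as 0.693/k. Fit distinct phases separately.

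5. Check adduct survival in low magnesium without enzyme, and with enzyme when 10 mM EDTA replaces magnesium. Include abasic and lesion-free duplexes.

6. Repeat with a 3′ label. An adduct-bearing fragment should run more slowly than the abasic product. This also distinguishes incision from an exonuclease pausing at the lesion.

She can report a substrate if loss exceeds the controls and that fragment appears. Resistance requires failure in both buffers, with excess enzyme, long incubation and a cut abasic control. Either verdict should name the buffer.

These expectations rest on one short adduct in one sequence, so she should find her own plateau. The result will not establish incision of whole-protein crosslinks or repair in cells.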